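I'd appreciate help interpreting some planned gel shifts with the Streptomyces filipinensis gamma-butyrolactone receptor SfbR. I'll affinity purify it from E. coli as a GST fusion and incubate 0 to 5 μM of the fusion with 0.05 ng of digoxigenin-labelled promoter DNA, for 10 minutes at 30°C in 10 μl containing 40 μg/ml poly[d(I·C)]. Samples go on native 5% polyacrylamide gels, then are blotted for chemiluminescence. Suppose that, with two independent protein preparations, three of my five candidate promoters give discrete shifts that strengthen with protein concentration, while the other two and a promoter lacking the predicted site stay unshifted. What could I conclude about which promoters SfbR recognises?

The informative feature is that the same protein treats different probes differently. With only 0.05 ng of probe against 400 ng of poly[d(I·C)] in each reaction, you have an 8,000-fold mass excess of competitor to absorb general DNA stickiness. Discrete bands that strengthen with protein concentration under those conditions are what sequence-specific complexes should look like, and two independent preparations make a quirk of one batch unlikely.

Since you are using a fusion, it is natural to ask whether GST could be doing the binding. For that to explain the result, the tag would have to pick out three Streptomyces promoters, despite the competitor, while ignoring three other probes carrying the same label. GST is not a sequence-specific DNA-binding protein, and any weak stickiness at 5 μM should affect the negative probes too. SfbR, by contrast, belongs to a family with a helix-turn-helix domain that recognises particular operators. The tag is therefore not a credible explanation for this pattern.

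The unshifted promoter lacking the predicted site fits recognition through that motif, although the two unshifted candidates show that a predicted site alone does not guarantee binding. Their sites may differ at important positions, giving complexes too weak or short-lived to survive the gel. The shifts identify bound fragments, leaving the exact bases contacted and the effect on transcription as separate questions.

You could conclude that SfbR binds directly and selectively to those three promoters in vitro, without needing another Streptomyces protein, which makes them strong candidates for direct regulation in the cell. It does not detectably bind the other two candidates or the control promoter at concentrations up to 5 μM under these conditions.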